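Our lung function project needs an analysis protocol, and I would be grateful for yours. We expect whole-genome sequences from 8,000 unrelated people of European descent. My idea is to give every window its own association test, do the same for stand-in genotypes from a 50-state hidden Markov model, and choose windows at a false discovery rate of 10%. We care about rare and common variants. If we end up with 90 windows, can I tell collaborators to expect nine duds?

Measure the rate before promising nine. Your stand-ins are called knockoffs. In simulated European-like sequencing data, this kind yields more false discoveries than the target allows under separate window tests, for both variant classes, even after tightly correlated variants are thinned. How far that extends to real cohorts remains open, so test yours.

Choose a typical 200 kb region, processed as usual, and simulate a few hundred traits with known causal variants. Run your whole pipeline on each. Calculate the fraction of chosen windows containing no causal variant, entering zero for an empty list, and average it separately for rare and common variants. If almost nothing gets chosen, repeat with stronger effects.

If both averages are at or under 10% within simulation error, keep your pipeline. If either is over, give collaborators the simulated rate, or move to sequential regression knockoffs, which hold the target in that simulated setting:

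1. Group variants at |r| > 0.75 and retain one per group. A causal variant can be dropped, so a hit points to its whole group.
2. Regress each variant in turn on its most correlated neighbours and their existing knockoffs. Neighbours must lie within 100 kb and have |r| > 0.05. Allow up to the cube root of the sample size, which is 20 for you.
3. Add permuted residuals to the fitted values, producing five knockoff sets jointly.
4. Score real and knockoff windows identically as T = −log10(p). Include the top 10 ancestry principal components, because knockoffs leave some ancestry confounding.
5. For each window, subtract the median of the other five scores from the highest. This is its margin.
6. Among margins of at least t, count R windows won by real genotypes and K won by knockoffs. Select the real winners at the smallest t with (1 + K)/(5 × max(1, R)) ≤ 0.10.

Put the replacement through the same simulation. Quote 10% if it passes, and its simulated rate if it does not.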